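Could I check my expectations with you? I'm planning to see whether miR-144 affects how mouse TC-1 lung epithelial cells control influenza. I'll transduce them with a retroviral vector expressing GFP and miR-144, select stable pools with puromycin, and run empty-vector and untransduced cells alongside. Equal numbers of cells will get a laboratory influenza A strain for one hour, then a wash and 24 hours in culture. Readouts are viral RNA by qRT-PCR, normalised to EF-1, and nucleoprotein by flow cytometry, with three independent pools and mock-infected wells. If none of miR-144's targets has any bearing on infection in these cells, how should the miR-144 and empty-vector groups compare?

The empty vector controls for transduction, GFP expression and puromycin selection, leaving production of the microRNA as the main difference between the groups. If its targets are irrelevant to infection, any change would need a route independent of those targets.

One possibility is that excess hairpin competes for Exportin-5, Dicer or Argonaute and displaces endogenous microRNAs. Such saturation is mainly a concern with very strong hairpin expression or high doses of transfected mimics. Stable retroviral pools usually carry only one or a few integrations per cell, and a single natural precursor is unlikely to take over the machinery. Displacement would also have to be severe enough to alter influenza replication within 24 hours, which is improbable here.

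Another possibility is that the extra RNA triggers interferon and protects the cells. However, a hairpin transcribed in the nucleus and processed normally looks like an endogenous microRNA and is a poor trigger for antiviral sensors. The mock-infected wells could reveal any unexpected baseline activation.

The miR-144 and empty-vector groups should therefore have about the same EF-1-normalised viral RNA, percentage of nucleoprotein-positive cells and nucleoprotein intensity, within pool-to-pool variation. Both might differ somewhat from untransduced cells because of selection, so the empty vector is the right comparator. A consistent difference across the three pools would point to a target-mediated effect, which a seed-mutant construct could then confirm.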